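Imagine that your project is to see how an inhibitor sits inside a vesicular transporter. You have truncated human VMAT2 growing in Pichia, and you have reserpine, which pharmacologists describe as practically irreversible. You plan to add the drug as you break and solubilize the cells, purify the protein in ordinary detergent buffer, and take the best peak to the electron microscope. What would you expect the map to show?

Most of you will say reserpine, sitting in its pocket. Yet this preparation gives a transporter that faces the lumen with its pocket empty. Perhaps the drug loads poorly, or perhaps it leaves along the way. That question is still open. Offer reserpine to the purified protein, though, and it binds, giving a structure open to the cytoplasm. It does so even without the proton gradient that normally stimulates binding.

So write this down above everything else: after purification, 100 micromolar reserpine, two hours, on ice. The same treatment works for tetrabenazine, and enough of either drug stays through one drug-free sizing run to appear in the map. For a weak ligand, such as serotonin at 3 millimolar, use one hour on ice and don't wash it out.

Should you drop the early addition, then? Keep it, at 0.1 millimolar for lysis and 0.4 millimolar in DDM, and purify into LMNG/GDN at pH 8.0. Some of your VMAT2 will now elute early. You will be tempted to call that binding, or an oligomer, but look at the tube. It's yellow. Run a gel and you see multiple bands. Search the mass spectra against the yeast proteome and you find cytochrome c oxidase. That partnership is probably nonphysiological, but it takes you from a blurry map to roughly three angstroms, so this is the fraction to keep.

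Now, different laboratories get different results here, which means you must measure your own sample. Use radiolabel or LC-MS to count drug per transporter, before and after the final incubation. Remove the free drug, and use a competitor or a nonbinding mutant to subtract what merely sits in micelles. Do this for every peak, because an empty complex doesn't tell you that the unshifted protein is empty too.

Until those numbers show that early drug is enough, dose twice: once to get your particle, and again to get your ligand.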